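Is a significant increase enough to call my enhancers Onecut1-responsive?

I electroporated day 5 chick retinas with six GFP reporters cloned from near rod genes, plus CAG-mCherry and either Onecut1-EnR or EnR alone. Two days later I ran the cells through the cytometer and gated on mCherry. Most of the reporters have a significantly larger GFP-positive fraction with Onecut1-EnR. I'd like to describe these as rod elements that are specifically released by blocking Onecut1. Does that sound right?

Best answer: Reporters with no connection to rods can also climb under Onecut1-EnR, often to about two to four times their EnR-only level. Your p-values show that activity changed, but they cannot separate a specific response from that shared lift.

Rerun the panel with a bipolar-cell enhancer in the same backbone, under both effectors, and make sure it yields countable cells on your harvest day. Don't substitute an empty reporter, which can sit at the detection floor either way.

For every construct, divide the average GFP-positive percentage under Onecut1-EnR by the average under EnR. Now divide each candidate's fold change by the bipolar enhancer's. Reserve "specifically upregulated" for elements that increase significantly and give a quotient convincingly above 1 in two independent experiments, with about four retinas per group. As a check on the blockade, a rhodopsin promoter should rise and a Onecut1-dependent Thrb enhancer should fall.

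My ballpark has little data behind it, so use your measured background, ideally from several unrelated enhancers. Elements that merely match it remain unresolved.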